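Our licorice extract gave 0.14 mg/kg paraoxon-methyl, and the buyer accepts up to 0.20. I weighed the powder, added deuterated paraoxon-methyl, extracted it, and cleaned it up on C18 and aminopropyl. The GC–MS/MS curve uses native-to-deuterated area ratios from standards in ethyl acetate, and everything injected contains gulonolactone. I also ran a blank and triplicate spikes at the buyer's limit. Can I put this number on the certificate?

Results like yours come from dividing the analyte's signal by that of a nearly identical labelled compound that has shared its extraction, cleanup and injection. Whatever reduces one signal reduces the other in essentially the same proportion, leaving the ratio intact.

Trouble arises when uncompensated areas from herbal extracts are read against solvent standards. Paraoxon-methyl and fenchlorphos oxon can then appear at about half their level, perhaps through an interaction between matrix and gulonolactone. You added the analyte's own deuterated analogue before extraction, so that bias cancels and no doubling applies.

Proceed normally. Confirm the retention time and ion ratios, check that the blank and labelled standard contribute no meaningful native signal, and make sure the sample falls within the curve. Calculate concentration as (area ratio − intercept)/slope, converting to sample mass as usual. Your spikes should recover 70–120% with an RSD of 20% or less. If they do, certify 0.14 mg/kg and assess it against the buyer's limit by your normal decision rule.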